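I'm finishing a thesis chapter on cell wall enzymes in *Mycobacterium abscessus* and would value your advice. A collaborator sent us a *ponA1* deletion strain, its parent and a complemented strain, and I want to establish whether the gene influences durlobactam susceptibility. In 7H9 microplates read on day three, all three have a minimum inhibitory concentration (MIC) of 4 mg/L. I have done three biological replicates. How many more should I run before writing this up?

Put your next effort into agar dilution, since more liquid replicates cannot settle this. A strain without PonA1 can match its parent in broth yet need over sixteen times as much durlobactam to stop growth on solid medium.

1. Pour 7H10 into 48-well plates, covering 1 to at least 128 mg/L in twofold steps, with drug-free controls.
2. Apply 15 µL spots of all three strains and a susceptible reference, each at an OD600 of 0.05.
3. Allow five days at 37 °C, checking locally that these conditions suit your strains. Fix your treatment of haze and stray colonies beforehand.
4. Take the lowest concentration without visible growth as the MIC, expecting roughly 8 mg/L for the type strain.
5. Express each MIC relative to the parent's. An independently reproduced increase of fourfold or more supports reduced susceptibility, and reversal by complementation ties it to the gene.

Present both formats in the chapter. Nobody knows why they disagree, and because medium and reading time also differ, avoid attributing any gap to surface growth alone.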